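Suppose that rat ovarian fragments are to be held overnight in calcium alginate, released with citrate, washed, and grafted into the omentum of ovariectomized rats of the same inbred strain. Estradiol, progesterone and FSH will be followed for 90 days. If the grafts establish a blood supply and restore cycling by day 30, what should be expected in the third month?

Forecasting from early performance is risky when cells live in a material that can itself change. Granulosa and theca cells implanted in coated calcium alginate can lose estradiol output from day 40-60, with progesterone steady and gonadotropins still suppressed. The gel is the suspect, possibly through calcification. Findings vary among laboratories, so users of such capsules should check estradiol weekly through day 90.

For a gel to do this, however, it must be in the animal. Citrate binds calcium and dissolves the alginate, which is then washed away. These are ordinary tissue grafts. Expect continued secretion, fluctuating with the cycle, and follow the hormones as planned.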